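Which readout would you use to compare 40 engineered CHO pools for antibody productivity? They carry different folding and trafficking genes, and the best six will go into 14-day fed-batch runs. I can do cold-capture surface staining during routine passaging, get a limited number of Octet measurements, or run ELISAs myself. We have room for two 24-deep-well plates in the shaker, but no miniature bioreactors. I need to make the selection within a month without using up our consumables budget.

I'd rank them by titer from a small fed-batch in your deep-well plates, measured by Octet. Cold capture reflects antibody passing through the cell surface, which your trafficking genes could alter without improving yield.

1. In week one, get the pools growing consistently above 95% viability and freeze backups.
2. Run all 40 singly, with four control-pool wells per plate. Seed about 0.5 million cells/mL in 2.5 to 3 mL of your production medium, using low-evaporation lids and roughly 200 to 225 rpm on a 50 mm throw, or 300 rpm on 25 mm.
3. Use a scaled-down version of your usual feed, count cells on days 0, 4, 7 and 10, and save supernatants. Measure day 10 titers on Protein A sensors, which you can regenerate to save money.
4. Repeat the best 12 to 14 in triplicate with controls for another ten days, randomizing positions.
5. Choose six mainly on titer, using viability and specific productivity (titer divided by integrated viable cell density) to break ties.

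This takes about 100 measurements plus standards. If that exceeds your Octet allowance, use ELISA at two dilutions for the first round and save Octet for the finalists. Weigh the plates to track evaporation, and check the winners by SEC if available, since altered folding can raise aggregation along with titer.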